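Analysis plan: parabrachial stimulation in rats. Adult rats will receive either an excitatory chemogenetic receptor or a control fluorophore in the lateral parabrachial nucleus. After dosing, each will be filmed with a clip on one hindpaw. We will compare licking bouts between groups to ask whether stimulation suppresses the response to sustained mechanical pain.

A quick bout comparison could label more reactive rats as analgesic. In mice, activating superior lateral parabrachial Tacr1 neurons cuts bouts, as silencing does, while increasing shaking and licking after release. That pattern isn't established in rats, so we will check for it.

Blinded observers will time shaking and licking during the pinch and, separately, for five minutes afterward, extended if controls recover slowly. A rise in shaking or later licking will bar an analgesia claim. We will conclude reduced pain only if both behaviors decline, nothing replaces them and movement remains normal.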